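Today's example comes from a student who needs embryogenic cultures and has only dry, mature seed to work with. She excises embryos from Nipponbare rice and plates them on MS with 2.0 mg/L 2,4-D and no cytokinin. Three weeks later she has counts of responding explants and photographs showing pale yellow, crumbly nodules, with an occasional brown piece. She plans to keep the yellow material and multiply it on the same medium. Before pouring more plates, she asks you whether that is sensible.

When would we distrust this plan? Think of mature embryos of the tree Catalpa bungei. There, 2,4-D with little cytokinin tends to yield brown callus that dies after transfer. For that tree you would start on MS with 1.5 mg/L benzyladenine and 0.2 mg/L naphthaleneacetic acid, keep green, compact callus, and take it through DKW medium and back to MS salts before expecting embryogenic tissue.

Now look at what she plated. It is rice. The scutellum of a mature rice embryo readily makes embryogenic callus on 2,4-D, and pale yellow nodules are just what we hope to see. Mature seed alone is no reason to change the hormones, so she should carry on. Let's go through the steps.

First, she records how many embryos gave yellow, nodular callus and divides by the number plated. She counts those with only brown tissue separately, so they don't inflate her success rate.

Second, she cuts the good callus away from any shoot or root, discarding brown or watery portions.

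Third, she places it on fresh MS with 2.0 mg/L 2,4-D, 3% sucrose and 0.3% Phytagel at pH 5.8, and keeps it in the dark at about 28°C.

Fourth, she subcultures every two to three weeks, choosing vigorous nodules each time. She should keep this phase short, because old callus loses its ability to regenerate and accumulates genetic changes.

Fifth, she moves a sample into the light on her lab's standard rice regeneration medium, which omits 2,4-D and usually supplies a cytokinin with a little auxin.

Finally, after about a month, she counts the pieces that have made green plantlets. That tells her whether she has been selecting tissue that can regenerate. You can tell her to pour the plates she had planned.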